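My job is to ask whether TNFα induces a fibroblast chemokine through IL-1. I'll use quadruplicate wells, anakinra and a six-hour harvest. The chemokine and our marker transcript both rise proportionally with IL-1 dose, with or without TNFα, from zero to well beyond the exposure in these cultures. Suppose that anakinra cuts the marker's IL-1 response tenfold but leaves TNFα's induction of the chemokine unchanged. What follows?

I'd be letting one gene certify the blockade for another. That fails if the gene I care about sits on a plateau, where losing input costs no output. It's probably why Fas in tubular cells can ignore an anakinra dose that strongly suppresses a marker, and why Fas needs its own blockade calibration.

But my two transcripts are both proportional to dose throughout the relevant range. There's no plateau to hide on, and removing nine-tenths of the signal would remove about nine-tenths of its contribution.

I'll run it as written. Unchanged induction, with tight replicates, would support independence from the IL-1 receptor under these conditions.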